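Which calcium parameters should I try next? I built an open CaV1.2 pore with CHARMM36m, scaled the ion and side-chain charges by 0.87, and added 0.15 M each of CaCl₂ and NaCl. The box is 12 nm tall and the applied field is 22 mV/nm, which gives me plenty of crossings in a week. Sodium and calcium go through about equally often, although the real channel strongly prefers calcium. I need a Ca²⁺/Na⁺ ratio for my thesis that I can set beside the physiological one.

**Best answer:** Lower the field before you change any parameters. Your effective voltage is the scaling factor times the field times the box height, so 0.87 × 22 × 12 gives about 230 mV. A model like yours can favor calcium by tens to one near 100 mV and show almost no preference at 200 mV.

Selectivity depends on calcium ions sitting in the filter and blocking sodium. Every extra 100 mV supplies about 10 kJ/mol per elementary charge, which could weaken that block or help sodium slip past, though the mechanism is unsettled.

Rerun at 9.5 mV/nm or less, which keeps you under 100 mV. Expect only a few calcium crossings per microsecond, so budget tens of microseconds across replicates. Add a NaCl-only run at the same voltage to confirm that calcium strongly suppresses sodium conductance. Give the ratio a confidence interval, because it will rest on very few sodium events.

Report your existing runs separately, labeled with their voltage. If selectivity is still poor at 100 mV, then revisit the parameters.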